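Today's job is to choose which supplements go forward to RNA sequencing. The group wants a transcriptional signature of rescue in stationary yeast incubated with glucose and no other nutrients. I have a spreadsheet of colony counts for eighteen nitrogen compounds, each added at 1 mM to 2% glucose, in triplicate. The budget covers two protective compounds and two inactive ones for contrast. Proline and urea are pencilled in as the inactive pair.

The whole contrast depends on those labels, and my spreadsheet only shows what failed at 110 mM glucose. Around 10 mM kills about as thoroughly but is much easier to rescue. Concentrated proline or urea can give some three logs of protection there while appearing useless at 2%. If I subtract their responses as background, I might discard the very signal we want. Tight triplicates and a working positive control can't warn me of that.

Before ordering libraries, I'll run wild type through 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose and pick the first dose on the killing plateau, making sure the counts are above the detection limit. The 10 mM figure comes from a single background, so ours could differ.

Next I'll retest the supplements at that dose and at 110 mM, using 1, 10 and 110 mM of each (1–10 mM for arginine), with glucose-free controls. Survival is final over initial colony count, and protection is log10(supplemented survival / unsupplemented survival). My inactive pair must have confidence intervals excluding useful protection at both doses. Low-dose rescuers become their own category.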